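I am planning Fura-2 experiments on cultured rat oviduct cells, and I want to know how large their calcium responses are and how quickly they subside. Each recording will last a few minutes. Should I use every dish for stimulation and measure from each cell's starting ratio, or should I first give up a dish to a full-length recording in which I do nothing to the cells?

Most people would measure from the starting ratio, trusting division to cancel any loss of signal. But it cancels only the loss common to both wavelengths, and in these cells they can decline at different rates. If my ratio sinks by itself, I will read smaller peaks and quicker recovery. If it climbs, I will read the opposite.

So I need that quiet dish, under my normal illumination. I will look at both channels and their ratio, with background left in and taken out. If the drift is trivial beside my smallest response, or goes away with the background, I can keep a constant baseline.

Failing that, I will see whether fewer exposures reduce it, and try D(t) = a·exp(−bt) on at least 10 seconds of whole-field ratio before the stimulus. I cannot borrow the last frames, as the cells may still be recovering. Only if the same short window predicts the rest of the quiet recording will I scale my traces by D(0)/D(t). I will book the unstimulated dish first.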